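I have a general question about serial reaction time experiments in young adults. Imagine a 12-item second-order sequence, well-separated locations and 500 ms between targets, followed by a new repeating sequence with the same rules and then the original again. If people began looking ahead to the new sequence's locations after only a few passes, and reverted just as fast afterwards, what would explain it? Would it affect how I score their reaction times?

Gaze can indeed start shifting within two or three passes, in both directions. The reason is unsettled. Familiar rules may make the new sequence easy to learn, or participants may discard their predictions and guess among permitted locations.

If reaction times also recover, whole-block subtraction understates the initial disruption, though by how much is unknown. Retain it, and graph median correct reaction time for every pass. Where early transfer or return passes are meaningfully slower, try scoring the first two against the last training block's first two. As that isn't a validated measure, present both scores.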